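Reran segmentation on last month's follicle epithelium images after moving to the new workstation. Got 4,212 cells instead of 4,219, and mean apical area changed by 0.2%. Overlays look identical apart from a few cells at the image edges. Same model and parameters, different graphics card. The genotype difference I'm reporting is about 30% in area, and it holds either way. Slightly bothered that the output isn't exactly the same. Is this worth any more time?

No. Different graphics cards and their libraries do floating-point arithmetic slightly differently, which can tip borderline cells, such as those at image edges, across a threshold. Seven cells in about 4,200 and a 0.2% shift in area have no bearing on a 30% effect.

Use one run for all genotypes, save those masks with the model, parameters, software versions and card name, and move on.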